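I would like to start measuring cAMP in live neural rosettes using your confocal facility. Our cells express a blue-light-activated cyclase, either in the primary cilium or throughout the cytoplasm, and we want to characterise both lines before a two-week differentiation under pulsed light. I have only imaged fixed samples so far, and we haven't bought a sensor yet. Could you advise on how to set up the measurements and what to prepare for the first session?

I would use a red cAMP sensor excited at 561 nm, because the light used for green or CFP/YFP sensors would also activate your cyclase. Red cADDis is a convenient start, delivered by BacMam, while Pink Flamindo or R-FlincA in a lentivirus may suit rosettes that transduce poorly. Before ordering, check whether your cyclase carries a red tag that would overlap. Ideally, test cytosolic and cilium-targeted sensors in both lines to see whether ciliary cAMP stays local and whether cytoplasmic cAMP reaches the cilium.

1. Plate both lines and the parental control on coated glass-bottom dishes, with spares. Add BacMam one to two days ahead, aiming for moderate expression, since sensors can buffer cAMP.
2. Carry dishes in foil and work under red light. Avoid focusing with white light or the DAPI and GFP channels.
3. Book three hours with 37 °C, CO2 and focus stabilisation. Bring phenol red-free medium and allow 20 minutes for settling.
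4. Use a 40x or 63x immersion objective and low laser power, imaging every two to five seconds. Cilia point into the lumen and drift out of focus, so take small stacks there.
5. Record a two-minute baseline, give a one-second pulse at 445 to 488 nm, and follow recovery for ten minutes. Then vary the dose, using fresh dishes where possible.
6. Finish with 10 µM forskolin and 100 µM IBMX to confirm the sensor responds, and report background-subtracted changes relative to baseline.

Give the sensor-only parental cells identical pulses, because blue light can change red sensor fluorescence by itself. For the first session, a reproducible cytoplasmic response is enough.

Before differentiating, compare dark cAMP with the parental line by ELISA, since these cyclases can leak. Use the recovery time to choose your pulse interval (for bPAC, start with 100 ms every two minutes), then test that schedule with your incubator LEDs at a measured irradiance, as confocal settings won't transfer directly. Include dark and illuminated parental controls in the two-week run.

Don't count on the cytoplasmic line as a negative control. Over two weeks of pulsing, either cyclase can suppress Hedgehog-dependent ventral fates, possibly because sustained cAMP stops staying local. If you need a cilium-specific effect, try less light or lower expression, measure both compartments after prolonged pulsing, and compare each line's change in fate between dark and light.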